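Feeding nematodes L-glucose is meant to separate the osmotic effects of sugar from its other effects. This mirror image of ordinary glucose is not metabolised, yet it can provoke the same response, possibly through shared chemical reactivity. Used as the only control, it can cancel a real glucose effect.

A "neutral" insert is meant to set the zero in an RNA splicing reporter. If it happens to contain a regulatory motif, it can suppress a splice site, so that true suppressors score nothing. Each control was chosen for what it lacks, and each retains an activity that gets subtracted from the answer.

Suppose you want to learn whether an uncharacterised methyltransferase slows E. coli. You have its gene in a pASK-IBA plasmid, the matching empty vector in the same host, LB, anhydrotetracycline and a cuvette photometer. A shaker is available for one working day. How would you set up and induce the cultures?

The empty vector is also chosen for what it lacks, which doesn't guarantee that it does nothing once induced.

| Test | Comparator | Risk if the comparator acts |
|---|---|---|
| Glucose | L-glucose | Response called osmotic |
| Candidate sequence | Neutral insert | Suppressor called inactive |
| Methyltransferase | Induced empty vector | Inhibitor called harmless |

You cannot deduce when this comparator acts, so learn it as a fact. Anhydrotetracycline supplied at the beginning of a culture can slow empty-vector E. coli, although plasmid-free cells tolerate it. The mechanism is unknown. The other two cases call for additional comparators, but here you can change the timing: on limited evidence, induction at OD600 0.5 removes the artifact and leaves arrest visible.

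Dilute three overnight cultures of each strain to 0.05 without inducer. At 0.5, split each between 0.2 µg/mL inducer and solvent, and read half-hourly for four hours. The empty-vector curves should overlap. If they do, compare the doublings each strain loses by two hours. Otherwise, lower the dose or induce later, and confirm that the protein is still made.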